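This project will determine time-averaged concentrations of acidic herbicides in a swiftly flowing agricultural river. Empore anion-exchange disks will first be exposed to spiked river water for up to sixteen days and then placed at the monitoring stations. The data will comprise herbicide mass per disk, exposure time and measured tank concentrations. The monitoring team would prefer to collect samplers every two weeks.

**Configuration.** All quantitative samplers will carry a 0.2 µm polyethersulfone membrane. Omitting it would speed uptake, but bare disks can become structurally unsound after about seven days in fast water, jeopardising the processing of every later sample. They will be used only for detection over one to four days. Because evidence on durability is narrow, spare disks will be tested locally, and every disk's condition will be logged at retrieval.

**Calibration.** For each compound, mass will be fitted to M(t) = M∞(1 − exp(−kt)), giving a half-time of ln(2)/k. The sampling rate, Rs, will be the linear slope up to that time divided by the mean tank concentration.

**Deployment length.** Two weeks will not be assumed acceptable, since half-times can be as short as six days with the membrane fitted. The shortest half-time will set the interval, which will be extended only if including later points barely alters the slope.

**Reporting.** Concentrations will be calculated as M/(Rs × t) and presented with replicate agreement. Values from beyond a compound's linear window will be flagged as probable underestimates.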